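Rebuilding a transporter in artificial membranes lets researchers measure how strongly a drug inhibits it. However, a drug that approaches through the lipid can seem feeble in one mixture and potent in another, possibly because penetration differs. The protein works in both, so nothing looks amiss. In general, a response reports on the route as well as the target.

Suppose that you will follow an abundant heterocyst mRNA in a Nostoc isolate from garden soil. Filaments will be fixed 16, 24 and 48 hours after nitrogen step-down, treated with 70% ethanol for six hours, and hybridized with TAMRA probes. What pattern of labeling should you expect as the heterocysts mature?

Here again, the route differs among samples, and those hardest to enter will be underestimated most.

| Role | Transporter assay | Hybridization |
|---|---|---|
| Applied agent | Drug | Probe |
| Suspected obstacle | Lipid bilayer | Heterocyst envelope |
| What varies | Lipid mixture | Cell age |
| False conclusion | The drug is weak | Expression has stopped |

The match suggests that signal may drop, but cannot say which age is least accessible. In the related Anabaena, the worst age is the middle one. Labeling is reliable through about 20 hours, absent at 24, and restored in mature heterocysts at 48, probably as the envelope loses its tightness. Suspect a temporary gap in Nostoc too, without relying on those hours.

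To find out, keep collecting after any blank, adding samples at perhaps 36 and 72 hours. Include a ribosomal RNA probe, which should fade and return with the mRNA signal if access is responsible. Finally, do not assign late positives to new proheterocysts by default. Count cells with reduced pigment alone as developing and those that also have thick envelopes as mature, and give the labeled fraction for each at every time.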